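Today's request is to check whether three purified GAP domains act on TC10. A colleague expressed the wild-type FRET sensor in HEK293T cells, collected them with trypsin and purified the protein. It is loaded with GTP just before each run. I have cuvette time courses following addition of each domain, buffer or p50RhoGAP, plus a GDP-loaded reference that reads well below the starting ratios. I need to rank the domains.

Trypsin would worry me if I were reading the harvested cells, because it can drop cellular TC10 sensor to baseline and mask GAPs. I would then need attached cells. Here, though, the purified sensor is freshly loaded with GTP, so the harvest has no bearing on its starting state. The GDP reference confirms there is room to fall.

I'll use the cuvette data as usual. I'll subtract background, calculate acceptor/donor ratios, fit each decay and subtract the buffer-only rate. After confirming that p50RhoGAP accelerates the decline, I'll rank the domains at equal concentrations.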